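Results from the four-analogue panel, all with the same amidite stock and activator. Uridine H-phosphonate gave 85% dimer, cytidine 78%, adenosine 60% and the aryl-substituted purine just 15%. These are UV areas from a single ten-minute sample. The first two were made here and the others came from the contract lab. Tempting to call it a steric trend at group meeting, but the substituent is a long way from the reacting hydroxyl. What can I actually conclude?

You can conclude that the aryl purine sample gave much less dimer signal at ten minutes, but not yet why. Both purines came from the contract lab, so structure and source are confounded, and one time point cannot distinguish a slow reaction from one that has stopped. I wouldn't read anything into 85% versus 78%.

I would consider these explanations, in order:

1. The contract samples may be consuming amidite or suppressing activation. Just 1% water by weight is about 0.3 equivalents at a molecular weight of 500, and excess amine buffers the activator. Check the counterion and content by proton and phosphorus NMR with an internal standard, convert all four to the same salt, and coevaporate three times from dry acetonitrile or pyridine.

2. The aryl purine may be poorly dissolved or aggregated. Some triethylammonium H-phosphonates barely dissolve in acetonitrile, which changing the activator won't fix. Look for haze, and if you see it, try ten minutes in 3% dichloroacetic acid in dichloromethane (9 equivalents, plus 10 of water), even with the trityl already off, provided your protecting groups tolerate it. Add 18 equivalents of pyridine and coevaporate three times from dry acetonitrile without washing. If it now dissolves, couple directly, as the residual pyridinium salt probably acts as activator. Otherwise, try adding a little dry DMF.

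3. The UV areas may mislead, since the aryl group changes the absorbance. Compare dimer with remaining H-phosphonate at a wavelength where only that base absorbs, if there is one, or use phosphorus NMR.

4. There may be a real structural effect. A substituent at the purine 8-position favours the syn conformation, which can affect the 5'-hydroxyl despite looking remote on paper. A longer coupling should then help.

The quickest test is to rerun uridine and the aryl purine, treated alike and fully dissolved at equal concentration, sampling at 2, 10, 30 and 60 minutes into the same oxidizing quench, then add another equivalent of amidite. A plateau followed by a jump points to water or another amidite scavenger. A steady climb means slow coupling, so try both substrates in one flask with excess amidite. If uridine suffers too, the contract material contains an inhibitor.

At group meeting, you could say: "Apparent conversion ranged from 15% to 85% in single measurements. The purines were lower but came from a different source, and I'm testing whether the cause is material quality, solubility or structure."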